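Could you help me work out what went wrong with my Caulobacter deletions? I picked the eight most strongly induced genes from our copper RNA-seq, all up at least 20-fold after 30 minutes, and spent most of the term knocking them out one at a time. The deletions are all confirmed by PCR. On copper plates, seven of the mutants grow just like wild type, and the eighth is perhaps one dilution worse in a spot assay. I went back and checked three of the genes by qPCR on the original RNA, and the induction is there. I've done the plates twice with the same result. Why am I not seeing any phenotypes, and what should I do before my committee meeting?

Probably nothing went wrong. Induction is a poor predictor of which genes a cell needs, so this is a common result. There are three main explanations, likeliest first.

- The genes are dispensable or redundant. Picking the largest fold changes favours genes that swing widely under many conditions. Many respond to damage in general, so check published Caulobacter stress data, then favour copper-specific genes (even modestly induced ones), their regulator or double mutants.
- The main defences were already expressed and missed your list. Look at PcoAB, the copper oxidation and efflux system, and request a mutant as a positive control.
- Plates hide modest or transient defects, since you measured expression at 30 minutes and scored growth after days. Try liquid growth and short-term survival.

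Before the meeting, run all eight mutants and wild type in triplicate across six copper concentrations bracketing the MIC, scoring lag and growth rate. Keep the medium consistent, since PYE binds copper. Also count survivors after a 30 to 60 minute lethal challenge. This takes about a week, and any new defect would implicate the plate assay. Treat the eighth mutant as unconfirmed until it shows a measurable defect that complementation restores.

Tell the committee that the induction is real but at least seven genes are individually dispensable on plates. Propose Tn-seq under copper before making more deletions, and check the Fitness Browser for existing Caulobacter data.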